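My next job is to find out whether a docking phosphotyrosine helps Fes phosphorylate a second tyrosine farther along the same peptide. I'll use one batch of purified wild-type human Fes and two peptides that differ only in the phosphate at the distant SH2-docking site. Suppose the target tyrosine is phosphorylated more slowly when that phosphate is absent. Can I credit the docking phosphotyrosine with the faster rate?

I'd hesitate if I were removing binding by mutating the enzyme. Fes R483M loses binding, but in the isolated SH2 domain it also shifts NMR signals on the kinase-activating surface, which makes its low activity ambiguous.

Here both reactions use the same wild-type enzyme, so no mutation can have disturbed that surface. Only the peptide's phosphate changes. I'll measure initial rates at the target tyrosine, at matched enzyme and peptide concentrations, and attribute the primed peptide's advantage to its docking phosphotyrosine.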